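A hasty reader would take a marker's presence in wheat line 1AL6 as proof that it lies outside the line's deleted chromosome segment. Yet some markers from that segment persist, probably because the material has moved elsewhere, and so they get mapped too near the centromere.

In Vibrio fischeri, a polysaccharide gene is deleted to make cultures less sticky. In that background a regulator can seem to repress a promoter that it barely affects in intact cells. Nobody knows why.

In both, a convenient stock supplies part of the result.

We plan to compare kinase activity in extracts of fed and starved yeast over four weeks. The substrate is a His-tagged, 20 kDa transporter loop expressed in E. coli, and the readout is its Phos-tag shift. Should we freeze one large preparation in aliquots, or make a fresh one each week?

Again an unexamined background feeds the readout, so its contribution could pass for biology.

| Part | Wheat | Vibrio | Yeast assay |
|---|---|---|---|
| Trusted stock | 1AL6 | Deletion strain | E. coli |
| Surprise | Retained DNA | Altered response | Possible prior phosphate |
| Error | Wrong position | Overstated repression | Overstated activity |

Weekly preparations might each start at a different level, so choose one batch. Sharing it does not remove its background, however. Substrates lacking a kinase domain can emerge from E. coli phosphorylated, probably by the host. For this loop that is only a suspicion, so look for a phosphatase-sensitive slow band before freezing.

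If there is one, the protein can be cleaned without changing strains. Treat it with untagged alkaline phosphatase, repurify on Ni-NTA and recheck. Report each reaction's shifted fraction minus its value at time zero.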